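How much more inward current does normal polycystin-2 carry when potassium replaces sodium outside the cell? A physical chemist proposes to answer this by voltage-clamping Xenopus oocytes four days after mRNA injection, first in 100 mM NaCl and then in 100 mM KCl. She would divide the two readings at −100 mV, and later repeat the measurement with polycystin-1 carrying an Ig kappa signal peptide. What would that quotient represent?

1. The clamp measures all the current crossing the membrane. In either bath, write I = P + B, where P passes through polycystin-2 and B comes from leak and endogenous channels.

2. Her quotient is therefore Q = (P_K + B_K) / (P_Na + B_Na).

3. Wild-type P is undetectable on days 3–5. On day 4, Q consequently reduces to about B_K / B_Na, which describes the host cell. Subtracting background would only leave noise divided by noise.

4. The essential step is to make P measurable. Inject 90 ng of wild-type mRNA, shake the oocytes continuously and record on day 7, when that dose gives current.

5. Substituting the faster F604P mutant would assume that it behaves like wild type. For her follow-up, that fails: the engineered polycystin-1 raises wild-type inward current and lowers the mutant's. The mutation is the probable cause, but the mutant is used at one third of the dose, which could contribute.

6. Next, estimate B from the mean current W of water-injected oocytes of the same age in each bath. This step assumes that the two groups have similar background, and gives P ≈ I − W.

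7. Check that attribution by co-injecting other cells with wild type and D643K at a 1:1 mRNA ratio. This dominant negative suppresses P and spares B, so an excess that resists it points to leak or endogenous channels.

8. Collect the readings in buffered solutions without added calcium. Hold at −50 mV, step for 400 ms from −100 to +100 mV in 20 mV increments, and measure as each step ends.

9. The desired ratio at −100 mV is then R = (I_K − W_K) / (I_Na − W_Na). Expect it to exceed one, because KCl increases the inward current.

She should report R from day-7 wild-type oocytes, with the current identified by both controls.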